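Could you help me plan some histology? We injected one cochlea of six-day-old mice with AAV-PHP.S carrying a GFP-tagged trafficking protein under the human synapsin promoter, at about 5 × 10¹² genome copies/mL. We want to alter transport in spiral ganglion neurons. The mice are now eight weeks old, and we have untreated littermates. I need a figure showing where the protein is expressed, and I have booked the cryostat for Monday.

Book a vibratome instead, because you need to count inner hair cells too. This capsid and promoter can label most of them in neonatally injected gerbils. Mice may differ, but thin mid-modiolar cryosections catch too few hair cells to tell you.

Fix both cochleae in 3.7% formaldehyde for an hour and decalcify in 0.12 M EDTA, allowing up to seven days. Cut 220 µm sections perpendicular to the modiolus. For each turn, keep one showing the hair cell row alongside its neurons.

Stain for GFP, parvalbumin for neurons and calretinin for inner hair cells, allowing 72 hours for primaries and 48 for secondaries. Clear the sections and collect 30 µm confocal stacks. Score a hair cell positive when its GFP exceeds the mean of non-neural background plus two standard deviations.

Report total and positive hair cells per 100 µm of row, and neurons per ganglion volume, beside the littermate values so that cell loss is visible. If hair cells are positive, any hearing phenotype could originate in either cell type.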